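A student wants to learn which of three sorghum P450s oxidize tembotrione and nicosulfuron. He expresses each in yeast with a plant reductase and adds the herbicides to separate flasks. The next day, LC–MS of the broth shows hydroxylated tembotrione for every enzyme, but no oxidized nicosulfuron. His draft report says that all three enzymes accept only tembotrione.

1. Does his conclusion follow?

No. Cultures can hide nicosulfuron activity, probably because little enters the cells. Only a positive control on that same herbicide validates the format.

2. What should he run next?

He should assay microsomes with 200 µM nicosulfuron and 1 mM NADPH, seeking m/z 427 alongside CYP81A9, empty-vector, and NADPH-free controls.

3. Would microsomes settle every herbicide?

No. Pinoxaden and clodinafop products sometimes appear only in cultures. However well an enzyme is expressed, an unvalidated microsomal negative requires 24-hour feeding against empty-vector yeast before any verdict.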